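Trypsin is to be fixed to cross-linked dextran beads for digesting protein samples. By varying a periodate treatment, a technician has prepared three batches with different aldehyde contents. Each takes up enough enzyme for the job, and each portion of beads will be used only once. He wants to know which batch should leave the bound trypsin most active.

Write activity per gram as A = P × S × f × g, where P is bound protein per gram, S is free specific activity, and f and g are the fractions surviving covalent attachment and backbone contact, ignoring diffusion. Removing aldehydes tends to raise f. On hydrophobic lignin, it probably lowers g far more by exposing the backbone, so A can fall. Dextran is hydrophilic and scarcely adsorbs protein, so g stays near one and A follows f at equal loading. He should therefore choose the lightly oxidized batch as usual and confirm by assaying the washed beads.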